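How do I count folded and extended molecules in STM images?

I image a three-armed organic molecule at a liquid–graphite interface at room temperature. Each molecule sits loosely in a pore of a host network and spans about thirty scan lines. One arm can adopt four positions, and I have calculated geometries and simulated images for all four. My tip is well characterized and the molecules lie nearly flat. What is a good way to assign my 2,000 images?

Best answer: Your molecules can shift between scan lines, leaving ragged outlines. Those edges can outweigh the arm in whole-image matching, so static templates can select the wrong conformer despite your known tip and flat adsorption.

Simulate each image line by line, giving every line a fresh random shift and rotation from the starting pose. Make the results at least as ragged as yours. Train a network to output both the conformer and the undistorted image. Assign conformers first, then fit orientation to the denoised images. Support comes mainly from AFM simulations, so check accuracy on independently simulated, distorted STM images.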